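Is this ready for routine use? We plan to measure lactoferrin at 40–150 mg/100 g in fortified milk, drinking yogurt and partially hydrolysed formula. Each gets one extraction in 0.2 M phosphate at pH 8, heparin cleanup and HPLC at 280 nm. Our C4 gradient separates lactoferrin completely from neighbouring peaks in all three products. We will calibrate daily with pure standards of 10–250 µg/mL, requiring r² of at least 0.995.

Best answer: Most people would ask about overlapping whey peaks, but your separation takes care of those. What is missing is any test of one preparation across three different materials. Each material can hold on to an analyte, or obstruct its capture, to a different degree, and a perfect calibration line says nothing about either.

In your case, food components may retain lactoferrin, and calcium inhibits its binding to heparin. Both push results down, so you could reject good batches of one product while measuring the others correctly. Plain phosphate often recovers 90% or more, but experience with partially hydrolysed formula is mixed, with recovery sometimes only about half. The reason for the disagreement hasn't been tested.

So validate each product first. Add spikes covering its expected content, extract twice in warm phosphate, and calculate recovery as 100 × (spiked result − unspiked result) / amount added. Keep that procedure wherever it gives at least 90%.

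For any product that falls short, make fresh phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20, adjusted last to pH 6.0. Include all four, and don't keep your old pH, at which this mixture recovers less. Consider two or three extractions below 100 mg/100 g. These details come from a single lab, so rerun the spikes before releasing results.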